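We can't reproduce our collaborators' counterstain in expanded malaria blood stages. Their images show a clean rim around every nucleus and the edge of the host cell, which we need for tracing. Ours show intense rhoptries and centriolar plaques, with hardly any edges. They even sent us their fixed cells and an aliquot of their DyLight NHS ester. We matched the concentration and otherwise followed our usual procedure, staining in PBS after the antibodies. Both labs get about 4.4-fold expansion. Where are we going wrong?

The likeliest difference is the diluent, so ask whether theirs contains BSA. In plain PBS, DyLight 488 NHS ester highlights protein-dense structures, as you're seeing. In 3% BSA, it outlines the red cell, parasite and nuclear membranes. Blocking beforehand isn't enough, as BSA must be in the dye solution. The mechanism is unknown, so don't treat the signal as lipid-specific.

Split a gel and compare 10 µg/mL of freshly diluted dye in PBS and in 3% BSA/PBS, for 2.5 hours at room temperature in the dark. Secondaries and DAPI can go in too. Wash three times for 10 minutes in PBS with Tween, re-expand and judge the rims in single slices. Raise the display contrast until the rhoptries saturate, as they can hide faint rims through autoscaling.

If that doesn't match their images:

1. They may also use a lipid dye. Ask for their raw, separate channels and full protocol. To test this, stain a gel overnight with about 2 µM BODIPY TR ceramide, or the FL version if red is occupied.

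2. Their labelling pH or order may differ. Stain unblocked pieces before antibodies, one in PBS and one in fresh 100 mM sodium bicarbonate at pH 8.3.

3. Your gel processing may retain less at the membranes, despite equal expansion. Copy their anchoring and denaturation times and temperatures exactly, and drop any extra detergent permeabilisation before embedding.

If those tests fail, swap unstained gels with your collaborators to separate processing from staining. For tracing, you can fall back on antibodies to spectrin or band 3 for the host edge, and BiP for the ER around the nucleus.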